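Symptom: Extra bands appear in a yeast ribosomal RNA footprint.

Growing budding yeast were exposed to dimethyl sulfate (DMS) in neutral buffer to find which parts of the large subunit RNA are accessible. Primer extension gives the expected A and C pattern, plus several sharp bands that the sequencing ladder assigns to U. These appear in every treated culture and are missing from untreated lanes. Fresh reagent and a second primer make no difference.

Possible cause: The positions may be pseudouridines. A ladder shows this modified base as U, yet it seems to react with DMS more readily. Support is limited and varies between laboratories, so confirm it in your material.

Action: Retain the bands as a separate class in your profile, and use only A and C as folding restraints. Deleting the bands loses information, while calling them distorted structure overstates it. Look up the positions in a yeast modification map, then test them.

1. Incubate about 30 micrograms of total RNA, never exposed to DMS, with the carbodiimide CMCT at 0.17 M in denaturing urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C.
2. Precipitate, then incubate in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4, for four hours at 37 °C. Ordinary G and U lose their adducts, while pseudouridine stays tagged.
3. Run primer extension beside a control lacking CMCT.

Interpretation: A matching CMCT-dependent stop probably marks an accessible pseudouridine. Without one, an unusual local environment remains plausible. Stops at most G and U positions suggest incomplete reversal.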